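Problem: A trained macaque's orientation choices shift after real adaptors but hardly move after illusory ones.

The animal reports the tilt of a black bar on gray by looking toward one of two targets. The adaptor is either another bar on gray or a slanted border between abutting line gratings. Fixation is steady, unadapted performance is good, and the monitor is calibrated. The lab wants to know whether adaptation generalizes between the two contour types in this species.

Present the test bar on the adaptor's grating with the offsets removed. Aftereffects can weaken when the background changes, regardless of equal mean luminance, and at present only the illusory condition involves such a change.

Retain the grating's orientation, line width, spacing, luminances and aperture, and interleave the continuous test lines midway between the adapting positions. Add a version without intersections, using a clear band of about 0.5° for a 0.1° bar and line ends jittered by up to 0.3°. For comparison, use gray and jittered short orthogonal lines at the same mean luminance. Equate total line length across the short-line displays.

Train the animal until performance is stable on every background. Then collect separate baselines and counterbalanced adaptation blocks. Fit logistic choice curves and take the adapted 50% point minus the same background's baseline. Compare these shifts within the animal, keeping bar-to-bar adaptation as a reference and checking for flattened slopes.

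This advice rests on a small amount of human evidence, so confirm it in each monkey. A null on gray alone does not establish a species difference.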